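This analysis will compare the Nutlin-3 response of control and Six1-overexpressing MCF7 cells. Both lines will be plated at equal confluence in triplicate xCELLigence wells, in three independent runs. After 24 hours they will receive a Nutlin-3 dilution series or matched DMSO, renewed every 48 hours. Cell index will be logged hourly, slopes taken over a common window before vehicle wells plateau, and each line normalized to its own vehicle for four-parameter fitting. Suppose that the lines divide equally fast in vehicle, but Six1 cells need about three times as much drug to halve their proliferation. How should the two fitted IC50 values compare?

Cell index reflects how much the cells impede current at the electrodes, so it depends on spreading and attachment as well as cell number. Six1 could alter the signal per cell, but a constant difference scales treated and vehicle slopes alike and cancels when each line is normalized to its own vehicle. Nutlin-3 can also flatten arrested MCF7 cells, which may shift absolute values somewhat. That flattening follows the same p53 activation that slows division, so it should move along the dose axis with the growth response. To erase a threefold difference, the drug would have to change cell shape very differently in the two lines at the same degree of arrest, and nothing here suggests that. Equal division rates and a window before the plateau also keep growth rate and crowding from skewing the comparison.

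The Six1 curve should therefore lie to the right, with a fitted IC50 roughly three times that of the control. We will report the ratio with its confidence interval across the three runs and read it as reduced Nutlin-3 sensitivity.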